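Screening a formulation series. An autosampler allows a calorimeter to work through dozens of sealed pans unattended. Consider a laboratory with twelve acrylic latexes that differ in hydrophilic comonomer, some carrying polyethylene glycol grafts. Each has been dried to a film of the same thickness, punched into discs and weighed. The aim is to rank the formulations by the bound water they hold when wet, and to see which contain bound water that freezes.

Most people would dose every pan with a drop of water, crimp it and trust thermal cycling to do the mixing. Dry films take up water over days, however. Prompt scans can show no freezing bound water and fall short on total bound water by as much as half. Later pans also wait longer, so queue position may distort the ranking.

Instead, give every disc seven days in a vial of excess deionized water before loading, staggering the starts to match the run schedule. Track duplicate discs on a balance each day. Grafted films may keep gaining beyond ten days, in which case the ranking applies only to the stated immersion time.

Weigh and seal the wet discs. After heating, cooling and reheating at 5 °C/min between −60 and 60 °C, record a cooling scan. Bound water per gram is (wet mass − dry mass − free-water heat/crystallization enthalpy)/dry mass, with the enthalpy stated. Look for freezing bound water near −45 °C, and prolong immersion if it is absent.

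Shorter soaks and long hot holds remain unproven, so check either against week-soaked discs before adopting it.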